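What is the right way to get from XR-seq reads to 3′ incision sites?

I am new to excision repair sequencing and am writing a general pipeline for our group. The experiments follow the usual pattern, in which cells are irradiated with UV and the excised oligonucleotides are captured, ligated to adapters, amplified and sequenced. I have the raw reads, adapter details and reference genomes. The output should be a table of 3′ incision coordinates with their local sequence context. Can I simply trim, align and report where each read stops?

Best answer: First check whether the genome just past your reads looks like the beginning of your adapter.

During PCR, a fragment that never gained a 3′ adapter can be copied from an internal stretch resembling the adapter's start. That stretch is later trimmed away. Nothing looks wrong in the alignment, but the reported incision moves about three or more nucleotides toward the lesion, and the lost bases turn up downstream as a false motif.

Build the pipeline in this order.

1. Permit mismatches during alignment. For each length, multiply the number of reads by the highest dipyrimidine frequency at any position, and keep the range between the sharp drops. In humans, expect about 22–30 nucleotides. Some shortened reads will fall inside that range.
2. Look up the next three reference bases after each 3′ end, reverse-complementing for minus-strand reads.
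3. Report, by length, enrichment = observed match fraction / (p1 × p2 × p3), where the p values are the background frequencies of the adapter's first three bases. Values well above one, peaking in short reads, suggest mispriming.
4. In libraries showing this pattern, remove every matching read regardless of length. Their real ends cannot be recovered by extension. Leave unenriched libraries unfiltered.
5. Report matches to just the first two bases as well. Removing them wastes too many genuine reads, but flag leftover adapter-like motifs.
6. Pass background sites through the same exclusion. The filter takes roughly 1–2% of true cuts, and that depletion is not biology.
7. For cyclobutane dimers, select reads whose sole mismatch is cytosine to thymine and plot its location by length. Human lesions mostly lie 4–10 nucleotides from the 3′ end, and a short-read excess at 1–3 should diminish after filtering. This does not work for 6–4 photoproducts or cisplatin.

KAPA HiFi can produce this artifact. Standard Taq appears less prone, but evidence across enzymes is thin, so test any replacement on a matching synthetic fragment lacking the adapter.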